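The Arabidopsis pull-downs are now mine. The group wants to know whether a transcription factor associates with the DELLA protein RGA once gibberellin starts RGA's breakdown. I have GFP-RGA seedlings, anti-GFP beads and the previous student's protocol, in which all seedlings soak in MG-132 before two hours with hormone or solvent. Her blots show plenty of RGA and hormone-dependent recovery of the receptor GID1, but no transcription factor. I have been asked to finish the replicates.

More replicates of this protocol would leave the same question open, because every seedling receives MG-132. Blocking the proteasome can preserve a bait and enrich one partner while reducing another. The GID1 band therefore tells me little about the missing factor. The warning rests on scant evidence from mammalian cells, and I don't know whether it carries over to plants, so I need a direct comparison.

I'll start without the drug, harvesting at 0, 5, 15, 30 and 60 minutes after gibberellin and probing the precipitates for RGA, GID1 and the factor. I want an early point with detectable partner binding and usable RGA. Partial loss is fine, and I can grind more seedlings.

At that time I'll run solvent, hormone, solvent plus MG-132, and hormone plus MG-132, with hormone-treated GFP-only seedlings as the bead control. If tissue runs short, the first two take priority. For each lane, I'll subtract background and express the factor relative to captured RGA. Meanwhile, the old result goes in my notebook as "not detected in proteasome-inhibited seedlings."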